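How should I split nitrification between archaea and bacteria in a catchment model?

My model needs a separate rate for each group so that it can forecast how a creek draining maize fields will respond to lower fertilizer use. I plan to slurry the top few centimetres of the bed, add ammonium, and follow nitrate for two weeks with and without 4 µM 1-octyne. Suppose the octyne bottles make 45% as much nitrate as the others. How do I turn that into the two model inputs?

Best answer: Don't enter 45% for archaea. In ammonium-amended slurries of shallow agricultural stream sediment, ammonia-oxidizing bacteria keep multiplying and nitrate keeps forming at that dose, even if you top it up. Your forecast would give archaea too much of the work.

Ignoring growth, and assuming archaea are unaffected, the octyne-to-control ratio is R = a + f(1 − a). Here a is the archaeal share and f is the fraction of bacterial activity that survives. Your 0.45 fits a = 0.45 with f = 0, but it also fits a = 0 with f = 0.45.

Set up the experiment this way:

1. For every site and depth in the model, prepare ammonium-amended bottles with no inhibitor, 4 µM octyne or 6 µM acetylene, plus bottles without added ammonium. Acetylene should stop nitrate production, ruling out heterotrophic nitrification.
2. Calculate rates from nitrate plus any accumulated nitrite. Ammonium loss can understate them by up to about threefold.
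3. Measure bacterial and archaeal amoA by qPCR on the first and last days. The comparison that matters most is bacterial growth with and without octyne. Don't divide the rate according to gene abundance, because archaea can be numerous while contributing little.
4. If bacteria multiply in neither treatment, incubate longer, since you haven't yet tested the inhibitor.
5. Where they multiply only without octyne, use the octyne rate for archaea and the difference from the control for bacteria, noting that complete ammonia oxidizers (comammox) remain unresolved.
6. Where they multiply and nitrate forms under octyne, as you should expect here, report "octyne-resistant nitrification." A dose series is the first thing to try, though a dose that stops bacteria and spares archaea may not exist.

For sites in that last group, give the model the measured total rate and run the forecast across archaeal shares from zero to roughly 45%.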